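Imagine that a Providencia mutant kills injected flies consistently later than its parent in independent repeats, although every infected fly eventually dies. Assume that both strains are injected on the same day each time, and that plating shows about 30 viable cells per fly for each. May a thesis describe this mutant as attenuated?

Death times depend on strain, viable dose and chance. Equal curves at one dose need not imply equality at another: a P. alcalifaciens mutant can kill flies normally at about 30 cells yet later and less often at about 10. Hence a negative result calls for a matched comparison just below full lethality.

Here, however, the curves already differ. Matching counts accounts for dose, and repetition makes chance unlikely, which leaves strain. No outcome at a lower dose could undo that delay. Present the usual log-rank comparison and describe the mutant as attenuated at the tested dose.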